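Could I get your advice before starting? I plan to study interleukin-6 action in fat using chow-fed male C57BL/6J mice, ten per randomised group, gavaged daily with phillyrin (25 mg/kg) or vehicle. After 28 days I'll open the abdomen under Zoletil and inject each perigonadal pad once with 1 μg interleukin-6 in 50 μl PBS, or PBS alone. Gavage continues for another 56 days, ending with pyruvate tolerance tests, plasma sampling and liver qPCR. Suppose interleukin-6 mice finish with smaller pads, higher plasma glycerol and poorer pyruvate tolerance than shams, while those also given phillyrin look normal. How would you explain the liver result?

Interleukin-6 is a short-lived protein. Once in the blood it is cleared over minutes to hours, and PBS provides no slow-release depot. In fat it can stimulate lipolysis, releasing glycerol and fatty acids.

My first thought is whether leakage from the pads could keep blood levels high and drive the liver directly. Some of the 2 μg will probably escape and produce a brief systemic pulse. But you measure 56 days later, and even a generous half-life of a day would leave effectively none. Sustained exposure to the injected protein would need a pump or repeated dosing, so I would put that aside. A difference at eight weeks would reflect a lasting change in the animal.

Smaller pads with higher glycerol point to continued fat breakdown, and that offers a straightforward explanation for the liver result. Glycerol supplies carbon for gluconeogenesis, while fatty acid oxidation provides energy and acetyl-CoA, which activates pyruvate carboxylase. The liver then converts more of your pyruvate load into glucose, giving the higher curve. Increased Pck1 and G6pc expression would support this, although flux can rise without either transcript changing.

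Since phillyrin normalises the pads and glycerol as well as pyruvate tolerance, my working explanation would be that it restrains the lipolytic response, reducing the supply of substrate and fuel to the liver. That is an inference from the pattern, but it accounts for all three findings together.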